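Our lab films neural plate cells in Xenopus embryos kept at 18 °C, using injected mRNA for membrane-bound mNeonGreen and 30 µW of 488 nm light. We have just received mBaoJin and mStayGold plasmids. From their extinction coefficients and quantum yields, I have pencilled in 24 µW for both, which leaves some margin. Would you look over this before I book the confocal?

Measure each protein in your embryos before lowering the power. Those constants describe mature, purified molecules, whereas your signal also depends on how much protein folds, matures and persists. In day-old zebrafish with membrane-targeted, codon-optimised mRNA, mStayGold only matches mNeonGreen, mBaoJin is dimmer, and StayGold-E138D gives about half the signal. Even a discounted prediction can therefore supply half the power needed. Frogs at 18 °C may rank them differently.

1. Give all three of your proteins the same membrane tag and codon optimisation.
2. Co-inject each with a fixed dose of equally tagged mScarlet3 mRNA to correct for delivery.
3. Image about 20 embryos per construct, three fields each, at your usual stage and temperature with identical settings.
4. Subtract laser-off backgrounds, divide green by red, and average within embryos.
5. Calculate B as the candidate's mean ratio divided by mNeonGreen's. Below saturation, use 30 µW divided by B.

Confirm that your usual raw signal returns, then compare bleaching at matched starting signal. Slower fading is the likely benefit of switching.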